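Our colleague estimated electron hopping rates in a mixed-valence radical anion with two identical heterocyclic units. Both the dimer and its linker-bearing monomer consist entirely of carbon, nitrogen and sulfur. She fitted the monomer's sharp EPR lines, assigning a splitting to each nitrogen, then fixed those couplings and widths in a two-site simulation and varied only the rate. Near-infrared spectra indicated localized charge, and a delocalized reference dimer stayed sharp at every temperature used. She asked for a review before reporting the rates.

Her analysis is appropriate. Borrowing a monomer's apparent width causes trouble when it contains unresolved proton couplings, because hopping averages them while the simulation keeps their broadening fixed. That situation calls for ENDOR, explicit proton exchange and a refitted residual width.

These molecules contain no hydrogen, and every nitrogen coupling is resolved, so no significant hyperfine structure is hidden in the width. She can keep the nitrogen-only model and the monomer's width at each temperature. She should report the fitted rates, gauging uncertainty from the values that raise the root-mean-square deviation by 5%.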